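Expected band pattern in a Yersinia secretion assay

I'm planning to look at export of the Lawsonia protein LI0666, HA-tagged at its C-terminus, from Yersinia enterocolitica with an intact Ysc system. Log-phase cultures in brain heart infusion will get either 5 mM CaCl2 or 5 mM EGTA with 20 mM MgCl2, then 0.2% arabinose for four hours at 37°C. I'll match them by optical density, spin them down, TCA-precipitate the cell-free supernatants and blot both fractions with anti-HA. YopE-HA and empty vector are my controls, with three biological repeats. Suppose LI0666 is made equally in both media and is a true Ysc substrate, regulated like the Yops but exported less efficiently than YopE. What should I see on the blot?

Arabinose induction first places LI0666-HA in the bacterial cytoplasm in both media. At 37°C the Ysc apparatus assembles, but calcium keeps Yop export shut, whereas EGTA with magnesium opens it. Yop-type secretion signals are N-terminal and are not cleaved, so the C-terminal tag should travel with the full-length protein. Low calcium also restricts growth, which matching by optical density largely accounts for.

Once outside, the protein could be lost before reaching the gel. Secreted Yops can aggregate and then stick to the vessel or sediment with the cells, and TCA pellets can be incompletely recovered. These losses could weaken an already modest band, but erasing it would require nearly complete loss or export close to the detection limit. Four hours of induced expression, followed by precipitation and anti-HA detection, makes that unlikely. YopE-HA provides a check on general recovery.

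Protein could also reach the supernatant through lysis, particularly if EGTA weakened the envelope. To obscure the pattern, leakage would have to rival the exported fraction. The 20 mM magnesium stabilises the outer membrane, and growth restriction does not itself mean lysis, so leakage should be minor. A cytoplasmic marker and a Ysc-deficient strain would help prove the route for an unknown candidate, but true Ysc export is assumed here.

The blot should show LI0666-HA in the cell pellets from both media, at similar intensity or slightly reduced with EGTA. In the supernatants, a band of the same size should appear with EGTA and magnesium, and be absent or barely visible with calcium. YopE-HA should show the same calcium dependence, with a larger share of its total signal in the EGTA supernatant, while more of the LI0666 stays with the cells. Empty-vector lanes should have no specific HA band.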